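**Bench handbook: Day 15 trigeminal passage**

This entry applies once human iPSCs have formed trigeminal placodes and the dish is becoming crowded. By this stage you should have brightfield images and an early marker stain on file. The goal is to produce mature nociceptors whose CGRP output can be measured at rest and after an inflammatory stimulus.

1. **Coat plates with Matrigel.** Combined with forskolin, it limits cell death.
2. **Harvest every cell with Accutase and gently dissociate.** This is the decisive step. Selecting only placodes looks cleaner, but it yields non-peptidergic neurons, apparently because the flat cells provide a fate signal. Skipping the passage leads to overgrowth.
3. **Resuspend in maturation medium.** Support the neurons with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
4. **Seed 200,000 cells per cm² of growth area.** Count the flat cells too, since the density refers to the mixture.
5. **Maintain until day 55 or later.** Do not sort or add antimitotics without testing the effect, as either could remove the supporting cells.
6. **Validate each line, because experience with this method is limited.** Co-stain mature cells for CGRP and a neuronal marker, since early staining cannot distinguish the fates. Compare release after 24 hours of inflammatory soup or vehicle at equal forskolin, using 80 mM KCl for four hours as the positive control.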